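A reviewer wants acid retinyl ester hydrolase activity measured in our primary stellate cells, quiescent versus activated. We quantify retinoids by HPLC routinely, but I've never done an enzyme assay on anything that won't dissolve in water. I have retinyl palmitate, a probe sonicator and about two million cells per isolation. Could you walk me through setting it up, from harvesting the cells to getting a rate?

I'd disperse the retinyl palmitate with phospholipids, incubate it with lysate at pH 4.5, and measure the released retinol on your usual HPLC method.

Split each isolation, harvesting half after overnight culture and half after 7 to 14 days on plastic. Wash twice with cold PBS and scrape each into about 150 µl of 0.25 M sucrose, 1 mM EDTA with leupeptin and pepstatin. Avoid PMSF and AEBSF, which can inhibit lipases. Sonicate briefly on ice, spin at 1,000 g for ten minutes, and collect the liquid beneath any floating fat. Measure protein and freeze aliquots at -80 °C.

Make the substrate fresh under dim or yellow light. For 1 ml, dry 600 nmol each of retinyl palmitate (0.31 mg) and phosphatidylcholine (about 0.46 mg), plus 200 nmol phosphatidylinositol (about 0.17 mg), under nitrogen. Lysosomal acid lipase needs a negatively charged phospholipid for full activity, so omitting the phosphatidylinositol could hide a difference between your cells. Add 0.8 ml of 100 mM sodium acetate, pH 4.5, and sonicate on ice at low power in 20-second bursts until evenly cloudy, with no film on the glass. Then add 0.2 ml of 10% fatty acid-free BSA in the same buffer.

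Mix 50 µl substrate with 50 µl lysate containing 10 to 20 µg protein, giving 300 µM substrate, and shake at 37 °C for an hour. Include substrate-only and zero-time blanks, plus lysate incubated without substrate, since quiescent cells bring their own retinoids. A parallel tube with 1 µM Lalistat 2 estimates the lysosomal acid lipase contribution.

Stop with 200 µl ethanol containing BHT and retinyl acetate as internal standard. Extract twice with 1 ml hexane, dry under nitrogen and redissolve for HPLC.

Divide blank-corrected retinol by time and protein: 0.1 nmol in one hour from 10 µg is 10 nmol/h/mg. Report it per cell too, because activation increases protein content.

Practise on liver homogenate, then confirm linearity with time and protein in your lysates, staying below 10% hydrolysis. Compare at least three isolations using one emulsion, since preparations vary.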